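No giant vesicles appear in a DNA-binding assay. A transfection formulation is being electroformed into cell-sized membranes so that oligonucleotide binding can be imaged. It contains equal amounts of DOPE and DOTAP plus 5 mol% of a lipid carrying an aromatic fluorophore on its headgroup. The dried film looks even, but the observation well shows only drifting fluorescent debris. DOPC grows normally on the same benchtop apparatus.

Repeat the electroformation with a fresh film and the chamber held between 2 and 4 °C. Maintain that range through three hours of swelling in 150 mM sucrose, and confirm it at the slides. Use plasma-cleaned ITO, and raise the amplitude stepwise from the DOPC value only once the runs are cold. Before adding DNA, move the sample into osmotically balanced glucose and look for sedimented vesicles after half an hour at 20 °C.

The likely cause is the label. The two carrier lipids form ordinary bilayers by themselves, but this quantity of headgroup dye favors nonlamellar structures at ambient temperature and above. Layers that are tied together cannot readily swell apart, however fluid they are. Remedies aimed at charge leave those ties in place, and a successful DOPC control shows only that the equipment works.

The recommended range is a practical starting point and has not been shown to be optimal. If you change the fluorophore or its loading, grow one film cold and another on the bench with all other settings equal.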